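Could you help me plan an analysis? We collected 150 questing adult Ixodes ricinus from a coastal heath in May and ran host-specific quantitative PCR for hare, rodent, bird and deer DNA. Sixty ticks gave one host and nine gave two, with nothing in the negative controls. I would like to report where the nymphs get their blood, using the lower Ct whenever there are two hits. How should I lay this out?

A quick tally would credit some larval meals to nymphs, even among your sixty single-host ticks. DNA from the larval host can last through two molts and be a sizable part of what you detect, sometimes without the later meal appearing. Ct cannot date a meal. Report every hit as "larval or nymphal meal, stage unresolved," and retain both hosts in the nine once cross-reactions are excluded. To identify nymphal hosts, collect nymphs from animals. Laboratories differ on how much carries over, so try your assay on adults fed known, different bloods at each stage.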